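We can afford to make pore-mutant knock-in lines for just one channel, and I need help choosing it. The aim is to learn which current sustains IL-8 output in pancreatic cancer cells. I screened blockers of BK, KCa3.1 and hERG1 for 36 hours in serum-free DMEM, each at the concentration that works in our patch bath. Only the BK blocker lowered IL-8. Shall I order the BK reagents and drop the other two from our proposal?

Hold the order, because your ranking assumes that all three currents were blocked. Medium can weaken a blocker within minutes, even with no serum present, so the screen may only show which drug stayed effective. How widely this happens is uncertain, but you can find out for your compounds.

Take each from its patch dose up to several tens of times that. Make every concentration in fresh saline, in DMEM incubated for 15 minutes, and in DMEM left with cells for 36 hours. Under voltage clamp, compare each solution with its drug-free counterpart: percentage block = 100 × (1 − treated current / control current).

Drop a candidate only if IL-8 is unchanged at a dose whose 36-hour sample blocks strongly. Where block was weak, rescreen with a series reaching an effective dose, and look for IL-8 per cell to decline as block rises. Check hits with another blocker, another secreted protein, and a target-negative line carrying related channels, including at the top dose. Then choose your knock-in, listing any channel you could not block as unresolved.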